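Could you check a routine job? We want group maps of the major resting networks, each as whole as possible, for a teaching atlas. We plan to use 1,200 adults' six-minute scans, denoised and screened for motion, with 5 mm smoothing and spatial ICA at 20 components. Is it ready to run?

Head movement is the usual objection, and your denoising and screening cover it.

I paused over the small, preset component count, since a model short of components can displace activity into its other estimates. In stochastic PROFUMO, coarse modes probably merge distinct signals and create false edges. Large cohorts give sparser, much more consistent connectivity at 100–150 modes, provided that the extra modes survive, and the broad networks stay intact.

But you are using spatial ICA, which splits networks into pieces as dimensionality rises. A low count is the established way to obtain whole networks with it, and grouping their parts is exactly what your atlas needs. Run the 20 components as planned, and label the maps as usual.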